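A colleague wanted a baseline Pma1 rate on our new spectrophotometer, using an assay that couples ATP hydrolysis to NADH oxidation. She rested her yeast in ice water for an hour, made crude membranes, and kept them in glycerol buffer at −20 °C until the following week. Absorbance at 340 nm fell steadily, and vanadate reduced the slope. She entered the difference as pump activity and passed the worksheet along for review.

That difference could be entirely oligomycin-sensitive background, which vanadate also inhibits. Glucose starvation removes roughly four-fifths of Pma1 activity and frozen storage roughly half, despite glycerol. Combined, they can leave none to detect. She should repeat with unstarved cells on the day of membrane preparation, running uninhibited, vanadate (400 µM) and oligomycin (40 µM) cuvettes. Pma1 activity is the rate lost to vanadate minus the rate lost to oligomycin. These losses are known for few conditions, so she should also test one preparation before and after freezing.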